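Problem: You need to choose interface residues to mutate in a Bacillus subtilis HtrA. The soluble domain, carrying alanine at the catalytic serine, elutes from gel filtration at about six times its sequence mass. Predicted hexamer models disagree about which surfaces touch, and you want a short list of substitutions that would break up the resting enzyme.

Action: First establish that the resting enzyme has an interface to break. Inactivation alone can produce an HtrA hexamer, although the evidence comes from a single enzyme. Restore the serine in the same construct, purify natively, and verify integrity by SDS-PAGE and activity on β-casein. Compare both versions by substrate-free gel filtration at equal loads. Stripping ligands is no substitute, because it leaves the substitution untested. Design interface mutants only if the wild type assembles. If it is monomeric, as Gram-positive ectodomains can be, label the hexamer mutant-associated and rethink the screen.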